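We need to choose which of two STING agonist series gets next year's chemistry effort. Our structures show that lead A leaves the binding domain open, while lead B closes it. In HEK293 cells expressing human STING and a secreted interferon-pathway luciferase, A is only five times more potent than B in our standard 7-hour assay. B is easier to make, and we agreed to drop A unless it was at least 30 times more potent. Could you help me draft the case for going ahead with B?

The usual move is to hold the EC50 ratio up against your cutoff, but that assumes the ratio would be the same whenever you stopped the assay. With accumulated luciferase, a slower agonist can continue gaining apparent potency for many hours. The gap can change by tenfold or more, and a sixfold change in A's favor would reverse your decision. I would settle this before drafting.

1. Titrate both leads fully at 7 and 24 hours under identical conditions, in at least three independent experiments. This matters most. Include enough low doses to catch a 100-fold fall in EC50, and verify that the 7-hour data establish upper and lower plateaus.

2. Compute A's advantage, R = EC50_B / EC50_A, at both times. Then compute S = EC50(7 h) / EC50(24 h) for each lead. The advantage is multiplied by S_A / S_B over that interval.

3. Put a confidence interval on the mean of log(S_A / S_B) across experiments. If it excludes zero, add intermediate and later readings to learn whether R stabilizes.

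4. Give each lead at its own EC80, stating which reading supplied it, and measure phosphorylated STING relative to a loading control through the first six hours. If A is delayed, do not assume that the open conformation is responsible. The idea that such agonists are slowed by a partly inhibited STING assembly is unproven, and a lower concentration alone can slow binding or uptake.

5. Apply the cutoff. Similar shifts allow one ratio for the whole interval, whereas different shifts require a ratio for each time. If all fall clearly below 30, your rule supports B. If they straddle 30, the team must decide which exposure duration matters for the intended use, since the later value is no truer than the earlier one.

There is too little evidence to predict this behavior from binding mode, so check a few analogs before judging either whole series.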